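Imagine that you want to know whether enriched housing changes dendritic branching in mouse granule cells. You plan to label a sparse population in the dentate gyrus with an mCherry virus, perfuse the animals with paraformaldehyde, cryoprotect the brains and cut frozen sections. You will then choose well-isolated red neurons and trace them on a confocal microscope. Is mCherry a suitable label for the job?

A reporter's visibility depends on how the tissue is prepared. Soluble mCherry disappears from fresh-frozen mouse brain sections that are air-dried and run through ethanol and xylene. That is why, for laser capture by shape, we use a transmembrane fusion such as ChR2-YFP.

Now look at our mice. They will be perfused with paraformaldehyde before anything is frozen, and soluble reporters work well in that tissue. Cutting it on a cryostat doesn't change that. So keep your mCherry, mount the sections as usual, and trace the dendrites.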